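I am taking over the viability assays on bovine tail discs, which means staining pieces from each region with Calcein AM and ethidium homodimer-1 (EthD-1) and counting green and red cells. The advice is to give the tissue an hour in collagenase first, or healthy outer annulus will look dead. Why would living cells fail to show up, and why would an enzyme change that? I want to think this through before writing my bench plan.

The cause is unsettled, but the effect is clear. Direct staining misses most live cells in bovine outer annulus, even in small pieces. Damaged cells still take up EthD-1, and unstained cells never enter my count, so healthy tissue reads almost entirely dead. With collagenase first, it reads about 90% viable, close to what enzyme-free assays give.

One possibility is that Calcein AM crosses dense matrix less easily than EthD-1, and digestion opens the way. Another is that surface cells use up the dye, and collagenase changes their metabolism. My procedure is the same under either.

I need fresh live and killed controls for every region. The live one matters most, since killed tissue lacks green whether or not calcein staining works. The killed pieces have to be started a day early: two rounds of snap-freezing in liquid nitrogen and thawing at 37°C, then 24 hours in 15 mL PBS at 56°C. I won't substitute the −20°C freezer, which leaves variable calcein signal.

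On the day, I will do the following.

1. Remove the bone and cut 3–5 mm pieces.
2. Digest samples and controls for 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free high-glucose DMEM.
3. Stain in 1 mL serum-free medium with 6.3 µM Calcein AM and 0.8 µM EthD-1 for 1 hour at 37°C in the dark.
4. Wash twice in PBS and go straight to the confocal, choosing settings from both controls and holding them constant.
5. Count at least three images per piece and calculate viability as 100 × green/(green + red).

Nucleus pulposus stains well directly, but digestion helps there too. I will order enough Collagenase P to pretreat every region and start the killed controls the day before my microscope booking.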